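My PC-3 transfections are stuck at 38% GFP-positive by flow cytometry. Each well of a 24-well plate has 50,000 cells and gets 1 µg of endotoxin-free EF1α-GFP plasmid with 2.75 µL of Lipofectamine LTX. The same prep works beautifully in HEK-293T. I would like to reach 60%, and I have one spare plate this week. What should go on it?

Use it to titrate plasmid downward: 1, 0.5, 0.25, 0.1 and 0.05 µg, three wells each per harvest, read on days one and two. Every well gets the full 2.75 µL of LTX, and none gets empty vector to make up the mass. PC-3 takes up DNA readily and mounts an interferon response to it, which is probably why 1 µg can overshoot. Around 0.1 µg, you may well get roughly two thirds positive, though this needs confirming with your construct. Keep the smallest amount that matches your best percentage.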